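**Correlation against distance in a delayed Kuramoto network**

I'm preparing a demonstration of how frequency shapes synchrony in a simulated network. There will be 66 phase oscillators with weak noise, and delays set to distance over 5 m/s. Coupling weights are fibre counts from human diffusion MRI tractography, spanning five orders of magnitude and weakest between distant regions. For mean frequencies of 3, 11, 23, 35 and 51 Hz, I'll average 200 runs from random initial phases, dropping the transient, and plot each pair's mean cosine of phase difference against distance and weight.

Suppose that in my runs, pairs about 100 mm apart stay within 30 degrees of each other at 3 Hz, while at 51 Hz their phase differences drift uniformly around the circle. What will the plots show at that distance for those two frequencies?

The mean cosine of phase difference measures how closely two oscillators align on average. It is +1 for a pair that stays in phase, −1 for a pair that stays in antiphase, and zero when all phase differences are visited equally. Delays and weights determine which distribution of phase differences the network produces, but once that distribution is known, the plotted value follows directly.

At 100 mm and 5 m/s, the delay is 20 ms. At 3 Hz this is only 0.06 of a cycle, or about 22 degrees, so coupling favours near alignment. Distant pairs can align despite weak direct connections because they are also linked through stronger intermediate ones. Your pairs stay within 30 degrees, so every sampled cosine is at least cos 30°, about 0.87, and so is their average.

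At 51 Hz the same delay is about one full cycle, which could favour in-phase locking for an isolated, sufficiently coupled pair. Your pairs drift uniformly, however, so positive and negative cosines cancel, leaving only small sampling scatter after 200 runs.

The distance plot will therefore show values between about 0.87 and 1 at 100 mm for 3 Hz, and values close to zero for 51 Hz. On the weight plot, those same pairs will sit at the same heights, mostly towards the weak end of the axis, which is best drawn logarithmically.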